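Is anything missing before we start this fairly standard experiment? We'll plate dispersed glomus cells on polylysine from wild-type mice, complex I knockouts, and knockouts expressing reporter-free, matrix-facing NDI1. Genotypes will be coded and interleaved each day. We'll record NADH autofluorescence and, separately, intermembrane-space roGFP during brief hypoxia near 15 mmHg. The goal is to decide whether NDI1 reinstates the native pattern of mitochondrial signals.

Reviewers often ask about day-to-day drift, which your interleaving already handles. The gap is that every readout asks whether something old comes back, and none asks what the transplanted component adds. An enzyme from another organism can repair a pathway and also create a new signal source at its own location, which a checklist of normal responses will overlook.

Expect both of your hypoxic signals to return with NDI1, so that you would declare the pattern native. However, the intermembrane oxidation is probably fed by peroxide from the matrix, formed when NDI1 cannot pass its electrons onward. Neither measurement would reveal that.

Add a matrix-targeted roGFP arm before starting, because this rescue can't be interpreted without looking where NDI1 points. On the modest evidence available, NDI1 changes the matrix response to hypoxia from a fall in reactive oxygen species to a rise, and does so even in cells that retain complex I. In all three genotypes, record through baseline, hypoxia and recovery, then apply 0.1 mM hydrogen peroxide as a probe check. Compare the sign of the hypoxic change in background-subtracted F400/F484. If it is positive and reversible only with NDI1, report that responsiveness is restored but the matrix signal is inverted.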